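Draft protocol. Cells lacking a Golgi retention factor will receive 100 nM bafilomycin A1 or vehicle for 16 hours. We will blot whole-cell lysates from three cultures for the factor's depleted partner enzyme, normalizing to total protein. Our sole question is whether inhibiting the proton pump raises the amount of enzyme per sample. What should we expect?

Comments. This drug acts in several compartments, and such overlap causes trouble when a combined effect is credited to just one. Here it may both stop lysosomal digestion and hold enzyme in the Golgi, apparently by blocking export. Identifying the normal disposal site would take lysosome blots without bafilomycin, with and without protease inhibitors.

You are asking only about total amount, however. Enzyme spared in either place enters the same lysate and counts equally. Expect a stronger band if its loss depends on the pump, though recovery may be partial.

1. Treat the cultures as planned.
2. Blot equal amounts of lysate.
3. Report the normalized change relative to vehicle.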